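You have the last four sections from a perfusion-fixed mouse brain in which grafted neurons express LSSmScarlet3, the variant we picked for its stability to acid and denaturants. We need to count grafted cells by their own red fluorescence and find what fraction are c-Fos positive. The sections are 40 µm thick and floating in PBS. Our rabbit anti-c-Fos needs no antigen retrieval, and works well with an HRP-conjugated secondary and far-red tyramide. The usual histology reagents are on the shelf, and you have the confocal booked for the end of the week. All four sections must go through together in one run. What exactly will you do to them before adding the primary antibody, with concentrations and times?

These four sections are irreplaceable, and the denominator of my count depends on the protein's own fluorescence. The usual preparation for tyramide would include a hydrogen peroxide quench, so I need to weigh what that step buys against what it might cost.

Red emission requires a chemically intact chromophore. Resistance to acid and denaturants tells me that the protein holds up to protonation and unfolding, but says little about oxidation by a small molecule that can enter the barrel. A strong quench could dim the cells irreversibly, removing the faintest from my count. Methanol would add another needless risk.

The far-red signal marks peroxidase activity of any origin. Without quenching, haemoglobin in residual red cells and peroxidase in leukocytes near the graft could deposit tyramide too. However, perfusion should have removed most blood, and I am scoring nuclei inside red neurons. Confocal sectioning should separate those from stained vessels and adjacent inflammatory cells, so the quench buys little here.

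Lipofuscin could imitate red cells, but it is granular and broadly fluorescent, and peroxide would not reliably remove it. The tyramide reaction contains peroxide too, though briefly and at around 0.0015%, hundreds of times below a typical quench. Mild detergent should be harmless to a fixed protein, and this antibody needs no retrieval.

I will therefore omit the quench. With all four sections floating at room temperature, gently rocking and shielded from light, I will wash three times for ten minutes in PBS, permeabilise for thirty minutes in PBS with 0.3% Triton X-100, and block for one hour in the same solution with 5% normal serum from the secondary's host species. They then go straight into primary antibody. My one precaution is to score c-Fos in individual optical planes, accepting only nuclear signal enclosed by a red cell body. I am confident this will preserve countable cells, although peroxide damage remains a risk I have inferred rather than demonstrated.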